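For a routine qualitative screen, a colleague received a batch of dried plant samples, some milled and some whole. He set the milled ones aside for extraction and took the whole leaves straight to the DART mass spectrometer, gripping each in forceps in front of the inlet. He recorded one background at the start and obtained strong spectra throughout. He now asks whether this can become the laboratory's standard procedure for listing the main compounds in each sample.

One change is needed before adoption: the leaves should be enclosed. Hot gas can singe an intact leaf and sweep pieces into the instrument, where they may contribute to subsequent spectra. An opening background cannot reveal this. A paper barrier confines the material while allowing desorbed molecules through, and it would spare him extracting the powders too.

The procedure should tell a gloved operator to halve a 7 cm cellulose filter circle by folding, fold it again, and load the resulting cone at its apex. After clamping it without adhesive or staples, the operator aligns the apex with the gas axis against a height stop. The holder stays out of the flow, and the source sits 3 cm from the inlet.

Using positive mode and 3 L/min helium for 30 seconds, he can begin with 10 mg of leaf (350 °C, grid 50 V) or 20 mg of powder (200 °C, grid 350 V). Signal-to-noise may fall to roughly a third for some ions. Evidence for improved cleanliness is largely visual, so he should run empty cones at each setting and after intense samples.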